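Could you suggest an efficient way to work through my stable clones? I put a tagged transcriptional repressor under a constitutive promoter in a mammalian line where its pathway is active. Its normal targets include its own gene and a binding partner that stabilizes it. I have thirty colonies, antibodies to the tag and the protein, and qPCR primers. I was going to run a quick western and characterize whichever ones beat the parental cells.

Please drop that first cut, because it could remove working clones. Your repressor suppresses both its native supply and its stabilizer, so total protein may settle below parental despite abundant mRNA and stronger repression.

1. Keep every colony showing full-length tagged protein, even faintly.
2. Quantify tagged, native and summed protein from equal loads, for information only.
3. Assay a direct target transcript in all retained colonies against parental and empty-vector cells grown the same way. Use 2^(−ΔΔCt) with a reference gene that the repressor leaves alone.
4. Check that the native protein and its partner decline.
5. Choose several independent clones that fit this pattern and repeatedly repress the target beyond control variation. Leave your eventual phenotype out of the decision.

Where protein is scarce, measure total mRNA to check for silencing, and ask whether the tag hides the epitope. A net decrease rests on slim evidence from CRY1, so let your blots show whether your repressor behaves similarly. Accept responding clones at any abundance.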